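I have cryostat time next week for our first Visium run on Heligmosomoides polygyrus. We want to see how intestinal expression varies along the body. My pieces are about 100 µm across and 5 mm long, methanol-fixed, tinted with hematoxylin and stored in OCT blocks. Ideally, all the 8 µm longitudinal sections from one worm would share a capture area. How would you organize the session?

Plan the session around re-embedding, because your worms may not have frozen level. A slope of just over one degree raises one end by the entire body width. You would then get no complete section, even from a perfectly aligned block.

Beforehand, practice on extras and compare their RNA integrity with that of conventionally embedded pieces, pooling two or three per extraction. Support for the procedure is still modest.

On the day, shave a layer of frozen OCT on the chuck into a flat platform. That platform is now parallel to your cutting plane, so lock the head angle and mark the chuck's position. Excavate a worm, keeping it cold and removing all the old OCT you can. Most importantly, make it touch the platform from end to end, allowing minimal softening if it arches. Freeze it straight away under a little chilled OCT without melting the platform.

Back the head off, return the chuck to its mark, and let it equilibrate. Save everything from the first stained trace, expecting twelve sections at best, and keep their OCT borders from overlapping.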